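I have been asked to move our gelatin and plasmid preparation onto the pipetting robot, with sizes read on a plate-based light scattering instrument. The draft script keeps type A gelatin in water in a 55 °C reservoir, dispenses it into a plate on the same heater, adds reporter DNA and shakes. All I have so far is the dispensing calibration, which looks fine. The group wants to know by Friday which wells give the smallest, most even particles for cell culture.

The shared heater worries me most. Every well would assemble at 55 °C, where I should expect particles around twice the size, or larger, and much less uniform. Replicates could agree perfectly and still hide that, because they would all share the same handicap.

I will dissolve the gelatin hot off the deck, then hold the reservoir, plate and DNA at 37 °C. A probe in a spare well will tell me when the liquid has actually got there. The robot can then add 100 µg/mL plasmid to equal volumes of gelatin at 2–10 mg/mL. Plate shaking may not match a minute of full-speed vortexing, so I need a hand-mixed control. I will also include a 23 °C plate, since the case for 37 over 23 °C is weak.

After measuring zeta potentials separately, I will pick a tested ratio just off neutrality. Only then do I want the heater back, for four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes. That should stabilize the formed particles without crosslinker, which I will check by counting them before and after four hours in warm medium.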